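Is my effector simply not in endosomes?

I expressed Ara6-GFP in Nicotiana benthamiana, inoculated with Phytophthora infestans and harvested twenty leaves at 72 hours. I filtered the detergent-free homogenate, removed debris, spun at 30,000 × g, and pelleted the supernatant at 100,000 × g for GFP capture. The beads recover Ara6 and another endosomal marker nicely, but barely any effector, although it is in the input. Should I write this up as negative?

Your beads never saw the 30,000 × g pellet, and that is where most recoverable Ara6-associated effector is expected. It is richer in large vesicles, which probably include the loaded endosomes. The effector in your high-speed input could belong to something else, such as Phytophthora's own vesicles. Recovering an endosomal marker does not validate the fraction, because pull-downs from either pellet do that.

Prepare fresh, densely inoculated leaves and treat the 30,000 × g pellet as the principal sample. Take it up in detergent-free buffer and give it its own anti-GFP beads. Run your present preparation next to it, with each eluate representing the same leaf mass. Measure the effector band, then also divide it by the Ara6 band to allow for unequal capture.

Few effectors have been examined this way, so let that comparison decide for yours. If a band appears, confirm that an apoplastic control protein and markers for Golgi, chloroplasts and endoplasmic reticulum stay off the beads. You can then report association, while saying "inside endosomes" would need something like protease protection.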